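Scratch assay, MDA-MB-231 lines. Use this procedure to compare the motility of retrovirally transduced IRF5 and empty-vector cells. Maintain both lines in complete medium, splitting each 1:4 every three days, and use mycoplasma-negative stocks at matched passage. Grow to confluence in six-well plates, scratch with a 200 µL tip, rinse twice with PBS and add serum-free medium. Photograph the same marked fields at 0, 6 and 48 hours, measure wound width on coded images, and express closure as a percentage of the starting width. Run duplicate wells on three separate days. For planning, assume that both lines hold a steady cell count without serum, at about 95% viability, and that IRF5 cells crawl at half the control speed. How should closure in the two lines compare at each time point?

Closure reflects crawling speed as long as cell number is not driving it and there is still a gap to fill. Unequal growth or death could mimic a motility difference over 48 hours, particularly as IRF5 can affect both. However, it would take a substantial divergence in cell number to rival a twofold speed difference, and you are assuming steady counts and about 95% viability in both lines. The shared splitting schedule also fits broadly similar growth. I see no need to add a division blocker.

The timing affects how clearly you see the ratio. A 200 µL tip leaves a gap of roughly 700 µm, and a rough estimate for control edges without serum is 5 µm per hour each. By 6 hours the gap would have narrowed by about 60 µm in controls and 30 µm in IRF5 cells. That difference is small beside a ragged wound edge, although returning to the same marked fields helps. At the other end, controls would need to exceed about 7 µm per hour per edge to close the gap before 48 hours. That is possible, and it would shrink the apparent difference, but they would have to go twice that fast for the IRF5 wound to close too and erase it. Such sustained speed is less likely without serum.

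You should therefore see less closure in the IRF5 line at both later times, about half the control value while both wounds remain open. Both start at 0% by definition. On these rough figures, expect about 4% for IRF5 against 9% for controls at 6 hours, and about 35% against 70% at 48 hours, which will be the clearer comparison. If the controls have already closed by then, IRF5 closure will be more than half theirs and will understate the speed difference. The procedure should correctly show that the IRF5 cells are less motile.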